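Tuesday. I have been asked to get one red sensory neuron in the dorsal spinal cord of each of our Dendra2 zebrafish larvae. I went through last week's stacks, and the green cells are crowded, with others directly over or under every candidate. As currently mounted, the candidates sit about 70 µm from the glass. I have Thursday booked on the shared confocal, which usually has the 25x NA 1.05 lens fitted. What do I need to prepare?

My worry is the z direction. However small I draw the region, 405 nm light will convert the cells it passes through. Primed conversion should avoid that, because Dendra2 has to meet red light within milliseconds of absorbing blue. The stock instrument can do it without separating the beams.

The lens has to change, though. At NA 1.05 the zone would be deeper than a small soma, so I will borrow the NA 1.30 silicone objective. I must also remount, aiming for 20 µm from the glass and accepting up to 50. That should give a zone around 4–8 µm thick, although those are gel figures.

I will bring the power meter and set 2 µW at 473 nm and 1 mW at 635 nm. Both stay on together, with no sequential mode. I will scan a 5 µm circle within the soma at 2 µs per pixel, checking at 559 nm every ten seconds. Dim cells get more time and no extra blue, which bleaches. Finally, I will reslice a stack to look for red neighbors.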